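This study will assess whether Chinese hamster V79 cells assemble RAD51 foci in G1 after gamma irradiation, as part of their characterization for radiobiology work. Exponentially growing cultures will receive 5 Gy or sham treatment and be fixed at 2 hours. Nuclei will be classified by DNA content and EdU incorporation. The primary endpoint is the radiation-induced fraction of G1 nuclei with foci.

Attribution to G1 will require parallel cultures held in nocodazole from 1 hour before exposure until fixation, at the lowest concentration that eliminates anaphases and telophases in shams. Otherwise, cells damaged in G2/M may divide into unlabeled 2N daughters that pass as G1 responders. After excluding EdU-positive, mitotic and 4N cells, we will calculate irradiated minus sham separately for drug and vehicle. Persistence under the block will support G1 recruitment. Loss, provided S/G2 foci are preserved, will indicate probable carry-over, and partial loss will suggest a mixture.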